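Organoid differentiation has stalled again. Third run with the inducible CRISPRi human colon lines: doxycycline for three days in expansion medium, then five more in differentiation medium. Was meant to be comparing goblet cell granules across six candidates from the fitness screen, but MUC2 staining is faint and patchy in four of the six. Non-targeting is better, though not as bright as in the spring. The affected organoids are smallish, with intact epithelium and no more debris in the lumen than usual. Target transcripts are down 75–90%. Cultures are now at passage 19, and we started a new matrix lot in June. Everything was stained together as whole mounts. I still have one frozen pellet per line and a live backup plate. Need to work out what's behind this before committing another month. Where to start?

Start by asking whether those four knockdowns simply impair growth or protein synthesis. Fitness hits often do, and MUC2 is so costly to make that it could fade while the epithelium stays intact. The dimmer control suggests additional culture drift, from matrix, passage or aging medium components.

If the pellets are from differentiated cultures, run qPCR for MUC2, ATOH1, SPDEF, KRT20, CA1 and LGR5. Retained LGR5 with low KRT20 and CA1 suggests generally stalled differentiation. Selective loss of ATOH1, SPDEF and MUC2 suggests fewer goblet cells. Preserved transcripts point to MUC2 synthesis, secretion or staining, and sections will check antibody penetration.

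Split the backup plate, freeze some, and repeat small, with EdU and a 30-minute OP-puromycin pulse in separate wells before and during differentiation. Include non-targeting organoids with a low-dose cycloheximide titration. If MUC2 falls similarly at matched translation, a goblet-specific role is unlikely. Also try starting doxycycline at the medium switch, which spares expansion.

Alongside, compare non-targeting organoids in the June matrix and another lot, using fresh medium and an earlier passage if available. Give one well 10 µM DAPT for the last three days as a positive control. If even that stains poorly, fix the culture or staining first. Commit the month only to candidates whose goblet defect exceeds their general impairment.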